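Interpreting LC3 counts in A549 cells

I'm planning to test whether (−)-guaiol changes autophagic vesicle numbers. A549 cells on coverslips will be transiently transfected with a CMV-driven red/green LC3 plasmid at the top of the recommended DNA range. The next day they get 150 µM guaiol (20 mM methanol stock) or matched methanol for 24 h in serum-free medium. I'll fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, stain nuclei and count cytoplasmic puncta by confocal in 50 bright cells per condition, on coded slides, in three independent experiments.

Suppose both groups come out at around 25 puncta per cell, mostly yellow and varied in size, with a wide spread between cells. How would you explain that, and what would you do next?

The counted signal begins as LC3 made from a strong promoter at a high plasmid dose. That protein can remain soluble, become lipidated on autophagic membranes, or enter aggregates independently of autophagy. Triton can extract soluble and some membrane-bound LC3 while leaving aggregates, and choosing bright cells selects those most prone to aggregation. Aggregates carry both fluorophores, vary in size and track expression, so they could plausibly supply most of the 25 puncta and bury a real difference.

Some genuine vesicles will also be present, because 24 hours without serum stimulates autophagy in both groups. This narrows the room for an increase, although it explains the irregular sizes less well.

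Reporter reaching lysosomes should turn red as acid quenches GFP. Fixation removes that acidity, allowing undegraded GFP to recover, so yellow establishes neither autophagosome identity nor blocked fusion.

The likeliest explanation is a background of overexpressed LC3 aggregates, with some starvation-induced vesicles. The result would not show that guaiol is inactive. The next step is to plot puncta against brightness and run the non-lipidatable G120A reporter under identical conditions, since similar counts would confirm the artefact. Guaiol should then be retested by staining endogenous LC3 after methanol fixation, or by live imaging of a stable, low-expressing line. That experiment should include serum-containing medium and an LC3-II blot, with and without bafilomycin for the last two to four hours, to distinguish increased formation from reduced clearance.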